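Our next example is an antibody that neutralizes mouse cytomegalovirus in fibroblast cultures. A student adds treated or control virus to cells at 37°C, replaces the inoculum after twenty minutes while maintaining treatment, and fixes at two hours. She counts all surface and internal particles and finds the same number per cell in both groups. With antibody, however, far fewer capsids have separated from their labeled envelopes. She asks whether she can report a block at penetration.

You should question an unchanged binding result when it comes from cells on ice, because initial tethering can look normal even when stable attachment is impaired. But look at her temperature. She counted retained particles at 37°C, where firm attachment can occur, so that concern does not apply.

We read her data in the ordinary way. Divide treated by control particles per cell, and you get about one. Do the same for the fraction of capsids free of envelope, and you get much less. Yes, her results support a penetration block in these fibroblasts.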